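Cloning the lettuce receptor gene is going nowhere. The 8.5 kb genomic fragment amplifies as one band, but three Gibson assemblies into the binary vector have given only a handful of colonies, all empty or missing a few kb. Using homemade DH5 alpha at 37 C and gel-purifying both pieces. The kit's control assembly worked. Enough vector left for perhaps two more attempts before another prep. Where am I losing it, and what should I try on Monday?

My best bet is that the full-length plasmid transforms poorly and is unstable or toxic in E. coli, so empties and deletions win. The kit control is too small to test that.

1. Change the cells and temperature. Use commercial NEB Stable or 10-beta, recover for 90 minutes and grow at 28 to 30 C. Pick the small colonies that appear on day two.
2. Skip the insert gel, since UV and low recovery hurt long fragments. Column-clean your single band, and cut any vector gels under blue light.
3. Check the assembly. Use 30 to 40 bp overlaps, 100 ng of fully cut vector and a 1:1 to 2:1 molar ratio of insert to vector, for an hour at 50 C.

On Monday, start a fresh vector culture and set up one assembly. PCR across both junctions from a diluted aliquot, with unassembled mix as a control, and transform both cell types with a known amount of a large intact plasmid. Missing junctions point to assembly, few control colonies to the cells, and continued deletions despite both passing to toxicity or instability.

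If deletions persist, try a copy-reducing strain such as EPI400, or electroporate desalted assembly straight into Agrobacterium. Sequence the whole plasmid from any promising clone, as these genes often have close paralogues.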